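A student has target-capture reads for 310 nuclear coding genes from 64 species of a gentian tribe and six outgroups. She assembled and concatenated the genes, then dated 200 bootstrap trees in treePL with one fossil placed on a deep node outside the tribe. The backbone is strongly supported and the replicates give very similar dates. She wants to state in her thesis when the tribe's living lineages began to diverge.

**1. What does her bootstrap interval leave out?**

It omits sequence processing, because all replicates share one assembly, alignment and filter. With depths in substitutions per site, crown age ≈ calibration age × crown depth / calibrated node depth. Treating divergent outgroups or patchy samples differently can change that ratio, and the age, by tens of percent while the backbone holds.

**2. What should she run?**

She should align the same loci at least two ways, one codon-aware, and filter each at three thresholds, such as 15%, 50% and 80% of genes per sample. Taxa defining the crown and calibrated nodes must stay. Every version needs new branch lengths, cross-validated smoothing and dated bootstraps under the same calibration. Where intervals fail to overlap, she should compare depth ratios, inspect outgroup alignments and change one step at a time on shared taxa. Finally, she should vary the calibration age and clock model on the preferred, youngest and oldest versions.

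**3. What belongs in the thesis?**

She should tabulate all ages and intervals, prefer one on data quality, and headline the spread as a sensitivity range. Evidence on typical shifts is thin, so only her reruns can show their size and direction.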